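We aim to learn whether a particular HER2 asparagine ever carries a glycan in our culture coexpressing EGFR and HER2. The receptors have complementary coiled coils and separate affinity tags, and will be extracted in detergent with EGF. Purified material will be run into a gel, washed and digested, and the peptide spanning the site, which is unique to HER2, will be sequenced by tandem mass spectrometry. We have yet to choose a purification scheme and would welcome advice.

Most reviewers would worry about detergent suppressing ionization, but your gel and washes remove it. A subtler issue is that related assemblies of similar size can be collected and measured as one. This misleads when both feed the same signal, as when an antibody against glutamate chains detects an unidentified protein beside tubulin and makes defective enzyme mutants look active. Indeed, tethered EGFR/HER2 can remain about half EGFR homodimer after extensive purification, which prevents assigning bulk activity to the heterodimer.

Your signal, though, identifies its own source. EGFR homodimers cannot supply a peptide unique to HER2, and you ask only whether its glycosylated form exists. Use the ordinary scheme: capture on one tag, then the other, and finish with gel filtration. Digest the dimer pool as it comes and search the spectra for the HER2 glycopeptide.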